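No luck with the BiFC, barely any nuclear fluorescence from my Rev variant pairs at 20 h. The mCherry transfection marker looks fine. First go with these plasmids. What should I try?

First run a wild-type Rev pair alongside a known BiFC pair, such as the Fos and Jun zippers, since mCherry only tells you that DNA got in. If the known pair is dark, suspect imaging or maturation. If only that pair lights up, suspect your Rev constructs. If wild type works too, your variants are poorly expressed, mislocalized or really don't interact.

With new plasmids, my best bet is a construct or expression problem. Sequence across the fusions for frame errors and leftover stop codons, and confirm that each pair has complementary fragments. Blot for both halves using their tags or a polyclonal anti-GFP, as monoclonals often see only one.

If both are expressed, the geometry may be wrong. Try the fragments at either end of Rev, with a flexible linker of 10 to 15 residues, starting at about 100 to 250 ng of each plasmid per well of a 24-well plate.

It could also just be early, so look again at 36 to 48 hours. Split YFP benefits from a few hours at 30°C, whereas Venus matures well at 37°C. Check the cytoplasm too, because Rev shuttles.

Once you have signal, include a multimerization-defective control, since the fragments can assemble on their own. If this is EIAV Rev, L95D also loses nuclear localization, so give it a C-terminal SV40 nuclear localization signal (a partial fix) or use the milder E109K, and check localization by staining. If every orientation stays dark, switch to co-IP.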